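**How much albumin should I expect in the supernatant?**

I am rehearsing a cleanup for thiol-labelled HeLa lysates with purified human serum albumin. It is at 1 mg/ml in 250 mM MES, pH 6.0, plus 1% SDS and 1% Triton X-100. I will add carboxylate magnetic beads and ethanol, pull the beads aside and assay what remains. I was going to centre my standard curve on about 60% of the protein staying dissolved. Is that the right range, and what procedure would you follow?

Aim much lower, because you should find under 10% unbound. With the volumes below, that means less than 20 µg in 640 µl, or below about 30 µg/ml. A curve centred on 60% would sit near 190 µg/ml and could miss your signal.

Your guess would follow naturally from albumin's ethanol tolerance and the negative charge on both protein and beads. Those properties say little about this process, known as SP3. SDS has unfolded the albumin, and the likeliest account is that ethanol reduces detergent binding and aggregates it onto the beads while the buffer shields the charges. You will see pH 7 or above recommended, but you can use your pH 6.0 solution unadjusted.

1. When you move to cells, lyse with 100 mM N-ethylmaleimide, except for total-thiol controls. Shear the DNA and hold at 55 °C for half an hour. These lysates can also go directly onto the beads.
2. Give 200 µg of protein in 200 µl five minutes of mixing with 40 µl of bead stock at 50 µg/µl.
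3. Pipette in 400 µl of absolute ethanol and shake for five minutes. After two minutes on the rack, take off the supernatant for your assay.
4. Wash with two changes of 80% ethanol.
5. For peptides, resuspend in 50 mM HEPES, pH 7.7, and digest with 1 µg each of Lys-C and trypsin per 100 µg of protein. Recover the liquid, repeat the elution and pool.

Your unbound fraction is the concentration in µg/ml × 0.64 ml ÷ 200 µg. Make the standards in the same buffer and ethanol mixture, or use a gel, since background can easily pass for lost protein. If you get much more than 10–20%, recheck the blank, ethanol percentage, bead mass and, for lysates, DNA shearing before suspecting pH. Keep peptide yield separate, as later steps can bring it down to around 50%.

Albumin is the only purified protein behind this advice, so repeat the check if you switch to something unusual.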